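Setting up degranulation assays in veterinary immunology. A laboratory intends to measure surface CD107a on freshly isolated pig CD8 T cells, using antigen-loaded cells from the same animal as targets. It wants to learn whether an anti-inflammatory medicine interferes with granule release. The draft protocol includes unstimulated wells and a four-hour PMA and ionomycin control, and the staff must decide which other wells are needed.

A positive control can activate a cell without driving its full secretory response. Cultured mouse cytotoxic T cells illustrate this: PMA with A23187 raises CD69 sharply but Lamp1 only modestly, and substantial release against ICAM-bearing targets continues to require antigen and LFA-1. A treatment that weakens contact can thus resemble one that blocks secretion. Reports from different laboratories are mixed, and with pig cells, ionomycin and a longer incubation, the pattern is something to anticipate and test.

Set up medicine-treated and vehicle-treated cells with no stimulus, PMA/ionomycin, targets, and both stimuli. Pair each well with isotype antibody or an LFA-1 blocker that works in pigs. Measure CD107a and CD69 with species-appropriate reagents, and confirm ICAM-1 on the targets.

The decisive comparison is between PMA/ionomycin alone and both stimuli in vehicle-treated cells. When they are similar and high, persistent inhibition reasonably implicates the granule pathway. When targets contribute much more, count two-colour conjugates as a fraction of all T cells. Follow up adhesion if the medicine lowers that fraction, and otherwise investigate local signalling, integrin pulling, granule delivery and fusion.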